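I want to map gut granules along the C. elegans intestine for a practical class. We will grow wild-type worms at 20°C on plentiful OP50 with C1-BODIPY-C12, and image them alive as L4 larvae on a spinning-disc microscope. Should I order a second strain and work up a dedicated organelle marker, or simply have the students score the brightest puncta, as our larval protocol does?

Scoring by brightness lets a single feature stand for an organelle's identity. That becomes unsafe when the specimen differs from those in which the rule was established, because something else may then be the brightest object. With this dye it happens in newly formed daf-2 dauers, whose bright spheres are mostly lipid droplets and would be miscounted as granules.

The error requires such a change of setting, and you aren't making one. Your animals are well-fed L4s, the late non-dauer larvae in which the dye labels gut granules strongly and droplets weakly.

Take your second option. Have the students pick L4s, keep the exposure constant, and record the positions of the brightest puncta as gut granules. The existing protocol is adequate for this exercise without an extra strain.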